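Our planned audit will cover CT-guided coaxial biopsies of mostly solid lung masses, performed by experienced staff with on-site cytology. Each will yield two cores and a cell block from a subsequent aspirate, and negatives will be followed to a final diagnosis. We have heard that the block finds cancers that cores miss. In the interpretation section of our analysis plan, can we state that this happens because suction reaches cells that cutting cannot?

No, that wording claims too much. The plan can state that cores miss about a tenth of cancers and that the less sensitive block, failing partly in different patients, recovers about half of these. Most likely the aspirate supplies tumor cells when cores are sparse or miss their mark, but a third core could conceivably supply them as well as suction does.

We will prepare formalin-fixed blocks regardless of core adequacy, tabulate the specimens separately, and score malignancy in either as positive. We will report the additional cancers without attributing them to suction.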